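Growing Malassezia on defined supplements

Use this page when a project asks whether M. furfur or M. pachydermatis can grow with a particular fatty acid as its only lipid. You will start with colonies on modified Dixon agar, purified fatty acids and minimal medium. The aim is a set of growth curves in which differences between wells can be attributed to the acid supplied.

1. Choose Tergitol NP-40, never substituting Nonidet P-40. The carrier matters most: at 1%, Tergitol permits growth on oleic or palmitic acid without feeding cells itself. Brij-58, familiar from Saccharomyces work, gives no growth of starved cells on either acid. Tweens supply their own mixed fatty acids.
2. Collect colonies in water and starve about 5 million cells per ml in unsupplemented minimal medium, shaking for three days at 33°C. This depletes carried-over lipid, a possible source of weak growth in old Brij recipes.
3. Make 5–10 mM fatty acid stocks in 10% Tergitol, warming and filtering them. Rewarm saturated stocks before use because they can precipitate.
4. Combine 15 µl stock, 15 µl cells and 120 µl minimal medium to reach working strength. Shake at 33°C and record OD600 hourly for 72 hours.
5. Subtract supplement-matched blanks and inspect wells microscopically, because aggregates can mimic growth.
6. Confirm that Tergitol-only wells remain clear and Dixon wells grow, which checks background and viability.
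7. For any new strain, first compare carriers with and without palmitic acid, because the evidence covers only one strain of each species.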